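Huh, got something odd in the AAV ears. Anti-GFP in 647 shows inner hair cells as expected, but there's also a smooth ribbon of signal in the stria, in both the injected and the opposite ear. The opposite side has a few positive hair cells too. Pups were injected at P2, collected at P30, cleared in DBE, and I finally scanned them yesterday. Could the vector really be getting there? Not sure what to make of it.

The hair cells in the opposite ear are probably real, since at P2 vector readily crosses through the cochlear aqueduct and CSF. The strial ribbon is more likely background, because transduction usually looks patchy and cellular, and should be stronger on the injected side.

How long did they sit in DBE? After one to two weeks, the stria can develop its own fluorescence at 647 and especially 790 nm, which can outshine real labelling. That's my first suspect if yours waited that long. Next are autofluorescence from pigment and blood, and antibody sticking, especially if an anti-mouse secondary is finding endogenous IgG. Some capsids do transduce the stria, though, so keep that possibility open.

The quickest check is to rescan at higher magnification in 647 and unused channels, ideally 790 as well as 488, where DBE should have largely quenched native GFP. A matching ribbon without the hair cells points to autofluorescence. Then process uninjected littermates with full staining, secondary only and no antibodies. Scan them fresh and after the same wait, since the timing may vary with strain. A ribbon that grows with storage implicates DBE. Otherwise, one without antibodies is ordinary autofluorescence, one that appears with secondary implicates that reagent, and one needing full staining implicates the primary. The opposite ear can't serve as your negative control.

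For storage background, image within a week, or clear in ethyl cinnamate instead, which keeps for several weeks but leaves more pigment. For ordinary autofluorescence, perfuse thoroughly and bleach in 5% hydrogen peroxide in methanol overnight at 4°C before staining. For sticking, use a rabbit or chicken primary with a cross-adsorbed secondary, and wash longer.

If the ribbon appears only in injected animals, confirm it on cryosections with KCNQ1 to mark marginal cells, or with RNAscope for GFP, before calling it transduction.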